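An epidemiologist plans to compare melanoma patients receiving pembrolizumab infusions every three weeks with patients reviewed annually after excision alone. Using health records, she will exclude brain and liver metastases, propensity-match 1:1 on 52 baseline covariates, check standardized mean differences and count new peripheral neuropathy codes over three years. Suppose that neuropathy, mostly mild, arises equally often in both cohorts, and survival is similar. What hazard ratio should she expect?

The outcome is a recorded code, which requires someone to notice and document the neuropathy. Pembrolizumab patients have about 17 visits per treatment year, with active questioning about immune-related toxicity, including tingling and numbness. Excision patients have one scheduled review, focused on recurrence. Mild neuropathy will therefore be coded more often, and sooner, in the infusion cohort.

Matching on 52 baseline covariates can reduce differences in frailty, and similar survival limits distortion from competing deaths. Neither equalises observation after treatment starts, so excellent standardized mean differences would offer no protection. Primary care visits and the end of infusions will narrow the gap, but many mild cases never prompt a consultation. As an illustration, capturing 60% of cases in one cohort and 30% in the other gives a ratio near 2.

She should expect a hazard ratio spuriously above 1, despite a true value of 1. A rough guess is 1.5 to 3, with the greatest excess during treatment, although the size cannot be calculated from these facts. She should compare encounter rates, examine mild negative-control diagnoses unrelated to pembrolizumab, and repeat the analysis using severe neuropathy or a comparator seen equally often.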